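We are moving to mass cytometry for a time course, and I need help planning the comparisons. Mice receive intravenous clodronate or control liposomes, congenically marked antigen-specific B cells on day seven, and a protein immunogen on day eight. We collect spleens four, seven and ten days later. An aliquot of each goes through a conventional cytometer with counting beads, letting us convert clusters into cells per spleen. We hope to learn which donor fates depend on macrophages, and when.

Plan to express each donor cluster relative to all B cells from the same spleen. Clodronate can leave that entire population much smaller even twelve days after injection. Cells per spleen then blend general loss with any specific defect: if the pool halves and responders follow, unaffected clusters appear halved too.

1. Use the bead aliquots to graph total lymphocytes and B cells for each treatment and harvest. Report any loss as a finding in its own right. On both instruments, count CD138-positive, CD19-low cells as B cells.

2. Wherever the pool is reduced, make your primary readout 100 × donor cluster events ÷ total B cell events, for plasmablasts, germinal centre cells and memory cells. Switch the denominator to host B cells if donors make up a substantial share.

3. Add unimmunized recipients to both arms, particularly because you transfer after depletion. Matching donor frequencies justify normalizing. Matching donor counts despite host loss mean that normalizing would flatter the clodronate arm, so stay with counts. If neither matches, divide responding counts by the mean unimmunized donor count for that treatment.

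4. Express each cluster as a percentage of all donor cells as well. Uniform loss leaves these proportions intact.

5. Compare the logged, normalized values at each harvest, blocking by experiment. Show individual mice next to pool sizes and donor proportions.

Call an effect selective when a cluster declines both after normalization and within the donor population. One that only keeps pace with the pool gives no evidence of a specific need for macrophages.

The support for this approach is limited, the reason for the shrinkage is unsettled, and other groups' findings are mixed. Steps 1 and 3 will tell you whether it applies to your system.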